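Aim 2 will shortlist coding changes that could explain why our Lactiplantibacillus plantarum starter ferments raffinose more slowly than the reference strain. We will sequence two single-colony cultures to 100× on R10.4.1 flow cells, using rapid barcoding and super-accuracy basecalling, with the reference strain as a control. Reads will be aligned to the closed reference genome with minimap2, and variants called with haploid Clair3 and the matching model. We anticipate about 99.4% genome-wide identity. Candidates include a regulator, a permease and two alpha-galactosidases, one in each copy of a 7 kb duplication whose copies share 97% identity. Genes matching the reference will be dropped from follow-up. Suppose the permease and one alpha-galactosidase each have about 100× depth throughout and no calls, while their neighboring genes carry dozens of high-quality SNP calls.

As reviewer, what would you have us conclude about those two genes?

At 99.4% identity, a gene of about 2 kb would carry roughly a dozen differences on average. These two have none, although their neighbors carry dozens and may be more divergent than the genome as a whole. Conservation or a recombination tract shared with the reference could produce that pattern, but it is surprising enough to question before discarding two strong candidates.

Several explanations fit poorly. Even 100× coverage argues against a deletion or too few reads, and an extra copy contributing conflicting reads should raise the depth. But could the two known copies be exchanging reads? They differ by only 3%, and your strain appears to carry many changes in this region. Wherever those changes make one copy resemble the other, reads that do not reach unique flanks may align to the wrong place, and rapid barcoding will yield many reads shorter than 7 kb. Exchange in both directions could leave depth normal while mixing true and reference alleles, so a haploid caller might report nothing. Neighboring sites could still be called well, and both cultures would share the error.

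I would have you report the alpha-galactosidase as unresolved and keep it on the shortlist. Build a consensus for each copy from reads extending well into its unique flanks, and drop the gene only if those reads give nearly uniform support for the reference.

The permease, provided it is single copy, has no such competing source of reads. A shared or conserved allele is the likely explanation there, and it can be dropped once a glance at its pileup agrees.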